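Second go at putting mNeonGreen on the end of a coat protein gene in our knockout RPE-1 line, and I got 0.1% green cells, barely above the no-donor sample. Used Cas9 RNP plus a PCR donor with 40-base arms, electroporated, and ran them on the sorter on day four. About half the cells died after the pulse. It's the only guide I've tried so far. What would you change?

I'd change the guide first, since an untested one is the likeliest problem. Try three that cut within about 10 bases of the insertion site, and make sure the donor disrupts each target so the edited allele isn't recut. Electroporate each RNP without donor, then sequence across the site after three days and estimate indels with ICE or TIDE. Include your current guide, and keep one that gives over 50%.

If it already cuts well, suspect repair, because RPE-1 cells are poor at HDR. Add a DNA-PK inhibitor, such as 1 µM AZD7648, for 24 hours after the pulse. Your 40-base arms can work, but I'd go to 90 or so with 5′-modified primers. Start with about 200,000 actively dividing cells, 50 pmol Cas9, 75 pmol guide and 1 µg of purified donor per 20 µl reaction. Losing half the cells is tolerable, but if survival is much better without donor, halve the DNA.

You may also be missing dim positives. Plot green against a neighboring channel to separate them from autofluorescence, and sort at seven to ten days, once the cells have recovered. Even now, it's worth collecting the 0.1%, expanding them and checking for the expected localization and both junctions, since a second sort can rescue a rare knock-in.

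Run the parental line alongside, plus a proven tagging guide and donor if you can borrow them. If that control fails too, work on delivery. If your tag works only in parental cells, the knockout may not tolerate the fusion. If only the control works despite good cutting, check the reading frame and stop codon removal, then try the other terminus or another subunit, as coat proteins can be fussy about tags.

My fallback would be a plasmid donor with 500 to 800 base arms and a selectable marker, preferably neomycin because hTERT RPE-1 is often already puromycin resistant. Check final clones for large deletions, which DNA-PK inhibitors encourage.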